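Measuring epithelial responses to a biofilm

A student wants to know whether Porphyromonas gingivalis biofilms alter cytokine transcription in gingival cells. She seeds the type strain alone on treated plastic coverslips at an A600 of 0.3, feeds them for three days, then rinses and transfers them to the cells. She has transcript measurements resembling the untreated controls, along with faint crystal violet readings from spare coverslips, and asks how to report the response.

Such data can arise when little biofilm reaches the host cells. Heavy seeding can leave P. gingivalis poorly attached, so these transcripts cannot yet show that the cells are unresponsive. She should regrow the biofilms from an A600 of 0.01, which establishes despite daily feeding, using a stock volume of 0.01 × final volume ÷ stock A600. Because evidence for the density effect is limited, she should stain rinsed coverslips from both densities alongside a medium-only blank. Once attached biomass is confirmed, she can repeat the exposure.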